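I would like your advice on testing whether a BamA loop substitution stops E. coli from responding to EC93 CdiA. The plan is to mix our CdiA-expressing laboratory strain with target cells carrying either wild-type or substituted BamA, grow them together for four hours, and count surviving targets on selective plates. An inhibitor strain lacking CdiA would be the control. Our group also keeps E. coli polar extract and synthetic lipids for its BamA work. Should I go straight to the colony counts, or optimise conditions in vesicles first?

Go straight to the colony counts. Lipid choice matters when purified BamA is reconstituted to measure CdiA self-cleavage, which can be undetectable in polar extract yet efficient in DMPC (14:0 phosphatidylcholine). Your BamA stays in living cells, and CdiA kills E. coli with their native membranes, so there is no lipid to change.

Count each target at the start and at four hours, and express its survival relative to the control lacking CdiA. If wild-type targets decline while substituted targets survive, conclude that the substitution protects the cells.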